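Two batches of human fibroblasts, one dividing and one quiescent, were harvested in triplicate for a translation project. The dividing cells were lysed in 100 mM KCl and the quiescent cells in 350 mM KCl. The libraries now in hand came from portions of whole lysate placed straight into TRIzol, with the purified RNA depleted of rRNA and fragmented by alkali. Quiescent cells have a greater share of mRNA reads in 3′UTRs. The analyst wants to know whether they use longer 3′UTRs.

Go ahead with a standard comparison of 3′UTR isoform usage, without correcting for salt. The reason follows from how the reads arise.

In a micrococcal nuclease footprint library, coverage depends on RNA abundance, protection by bound complexes, and survival during digestion. Protected 3′UTR pieces endure salt but are digested away more easily than coding pieces, so a mild digest at 350 mM can yield a higher share than one at 100 mM. Results on that point vary among labs, and footprint work calls for checking it with an enzyme titration at each concentration.

These libraries, however, were made from purified RNA broken chemically. No nuclease selected protected pieces, and extraction removed the proteins and lysis buffer before fragmentation. Coverage therefore tracks transcript abundance, subject to the usual library biases.

Suppose a gene has S short transcripts and L long ones. Both contain the stretch before the proximal polyadenylation site, so its read density is k(S + L), where k reflects sequencing depth. Only long transcripts contain the extension, whose density is kL. Dividing gives:

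long-isoform fraction = extension density / shared-region density = L/(S + L).

Apply this as follows.

1. Check RNA integrity and gene-body coverage in all six samples, since uneven degradation can distort the ratio.
2. Align the reads, and use annotated polyadenylation sites to define shared and extended regions. Exclude regions overlapping other genes.
3. Keep genes with adequate coverage in both conditions.
4. Divide each region's count by its mappable length, and calculate the fraction for every replicate.
5. Test the underlying counts for differential usage with a replicate-aware tool such as DEXSeq, controlling the false discovery rate.
6. Confirm leading genes by 3′ end sequencing or quantitative PCR of both regions.

A higher fraction in quiescent cells supports greater use of long isoforms. Working within each gene also separates that change from increased expression of genes that always have long 3′UTRs.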